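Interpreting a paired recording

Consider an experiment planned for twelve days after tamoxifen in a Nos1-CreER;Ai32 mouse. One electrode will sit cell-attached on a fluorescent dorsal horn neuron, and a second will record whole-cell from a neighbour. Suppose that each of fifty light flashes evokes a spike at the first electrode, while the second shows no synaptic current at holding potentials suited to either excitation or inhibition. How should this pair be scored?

The decisive detail is the spike recorded on every trial. Negative optogenetic results become ambiguous when firing is merely inferred from fluorescence, particularly soon after tamoxifen, when photocurrents may be too small to reach threshold. That is the reason for ordinarily waiting about three weeks. Here, firing is observed directly, so inadequate drive cannot account for the silence, and a longer wait is unnecessary. The ordinary interpretation applies: score the pair as having no detectable functional connection from the labelled neuron to its neighbour.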